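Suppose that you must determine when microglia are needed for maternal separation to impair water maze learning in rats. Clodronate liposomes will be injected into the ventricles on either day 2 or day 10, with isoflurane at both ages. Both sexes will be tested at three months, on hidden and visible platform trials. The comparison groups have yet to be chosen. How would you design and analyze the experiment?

Model answer: Poor swimming or eyesight could mimic poor learning, but the visible platform trials should expose either. The harder problem is that the drug's carrier works by being taken up by the target cells, so the carrier alone can't be assumed inert. A control that perturbs those cells may turn a harmless stress into a harmful one, and may do so more at one stage of development than another.

With empty liposomes as the sole control, separation plus day 2 dosing might create a deficit that clodronate prevents. We would then report an early window for the effects of stress, when it was really a window of sensitivity to our own treatment.

Empty liposomes can alter rat microglia on day 2, apparently without a detectable effect on day 10. The evidence is thin, and the combined effect on learning is only a hypothesis. To test it, cross both rearing conditions at each age with no injection, saline, empty liposomes and clodronate, running the ages in the same cohorts. About 24 hours after saline or empty liposomes, examine microglia in extra pups, including the percentage without branches. Then compare separation effects across treatments, within each age and sex, using interaction contrasts with confidence intervals. Assign microglia a role in separation alone at a given age only where the three controls show similar deficits and clodronate lessens the impairment.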